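A microbiologist would naturally assume that agar which feeds normal Bacillus will also support mutants that assimilate ammonium another way. Yet standard plates can yield none, while plates with severalfold more ammonium do, probably because the alternative route is inefficient. Conditions adequate for a strong performer can make a weak one seem nonexistent.

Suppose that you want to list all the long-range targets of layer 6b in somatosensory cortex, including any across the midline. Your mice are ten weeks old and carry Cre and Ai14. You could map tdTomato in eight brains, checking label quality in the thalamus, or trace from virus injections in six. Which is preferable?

The first design trusts one signal strength for large and small pathways alike, so the small ones risk vanishing.

| Bacterial selection | Axon mapping |
|---|---|
| Standard ammonium | Ai14 labeling |
| Native route | Dense thalamic tract |
| Inefficient bypass | Callosal fibers, probably too faint |
| "No bypass exists" | "No axons cross" |

Choose tracing, because a bright thalamus can accompany a completely missed callosal projection. Use a strong Cre-dependent GFP virus for three to four weeks. Two precautions have no bacterial counterpart. Inject only one hemisphere, so that arriving branches can be told from local ones, and search the opposite cortex along with the tract. Include large injections, since negatives from small somatosensory injections say little.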